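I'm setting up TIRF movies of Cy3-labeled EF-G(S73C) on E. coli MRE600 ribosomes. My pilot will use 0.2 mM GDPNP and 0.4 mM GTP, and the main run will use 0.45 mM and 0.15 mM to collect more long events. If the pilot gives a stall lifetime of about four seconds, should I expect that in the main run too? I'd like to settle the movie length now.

Carrying over four seconds would probably underestimate your stalls. Going from 1:2 to 3:1 can make them several times longer as well as more frequent, likely because escape involves swapping GDPNP for GTP on bound EF-G.

Allow for lifetimes of tens of seconds, and check that bleaching is much slower. Fit each mix with its own slow lifetime and fraction, censoring truncated events. Then fix normal release from a GTP-only control and test shared against separate stall lifetimes. Plan on movies lasting minutes, and report each lifetime with both concentrations.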